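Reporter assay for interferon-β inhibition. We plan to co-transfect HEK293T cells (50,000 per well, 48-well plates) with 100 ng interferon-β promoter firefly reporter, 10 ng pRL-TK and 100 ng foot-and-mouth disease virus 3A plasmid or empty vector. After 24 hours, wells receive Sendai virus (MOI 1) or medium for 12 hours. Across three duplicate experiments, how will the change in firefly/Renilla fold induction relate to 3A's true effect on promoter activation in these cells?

Your readout depends on reporter, 3A and virus meeting in the same cells. Plasmids mixed in one transfection largely enter together, so perhaps 80–90% or more of the reporter signal should come from cells making 3A. A tenth escaping would make a true 80% inhibition read as 72%. MOI 1 infects roughly 63% of cells, or nearer 40% if you calculate it from the seeding number and they double, but this applies equally to both arms. The timing also works: 3A has 24 hours to accumulate, whereas promoter activation takes several hours after infection. With a half-life of roughly three to four hours, firefly luciferase will mainly reflect the later part of your 12-hour window.

I considered whether 3A, a membrane-associated protein, could lower the signal through stress or competition for expression machinery. However, 210 ng of total DNA is an ordinary load for these wells, and a general loss of expression largely cancels twice, first against Renilla and then against the matching uninfected wells. If 3A cut both luciferases by 30%, fold induction would be unchanged. To mimic a twofold inhibition, it would have to halve firefly relative to Renilla specifically after infection. That is unlikely at this dose without evident toxicity or a marked shift in raw Renilla.

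The other concern is the baseline, since a 20% change in uninduced firefly/Renilla shifts fold induction by a similar amount. That matters for a marginal effect, but is small beside a severalfold inhibition. Sendai typically induces this reporter tens of times or more, and neither medium nor luciferase substrate should run out under these conditions.

The change in fold induction should therefore track 3A's true effect in direction and approximate size, perhaps slightly understating it. A true halving of activation should give about half the empty-vector fold induction. Run it as planned, and report the raw Renilla and uninduced ratios alongside.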